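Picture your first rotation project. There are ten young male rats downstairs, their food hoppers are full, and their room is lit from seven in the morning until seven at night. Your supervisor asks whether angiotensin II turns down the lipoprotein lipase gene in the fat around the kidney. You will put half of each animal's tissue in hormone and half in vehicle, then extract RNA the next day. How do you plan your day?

Make your media in the morning, leave those hoppers full, and begin dissecting at one o'clock. Why wait six hours after the lights come on? Rats eat at night, but their fat becomes responsive hours later, apparently as the signaling enzyme phospholipase C β4 accumulates. At seven, you could miss the effect entirely. Nine or ten is an untested gamble, uncomfortably near seven. We have only modest evidence about the best hour, so check it yourselves by comparing the treated-versus-vehicle difference in seven o'clock and one o'clock tissue.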